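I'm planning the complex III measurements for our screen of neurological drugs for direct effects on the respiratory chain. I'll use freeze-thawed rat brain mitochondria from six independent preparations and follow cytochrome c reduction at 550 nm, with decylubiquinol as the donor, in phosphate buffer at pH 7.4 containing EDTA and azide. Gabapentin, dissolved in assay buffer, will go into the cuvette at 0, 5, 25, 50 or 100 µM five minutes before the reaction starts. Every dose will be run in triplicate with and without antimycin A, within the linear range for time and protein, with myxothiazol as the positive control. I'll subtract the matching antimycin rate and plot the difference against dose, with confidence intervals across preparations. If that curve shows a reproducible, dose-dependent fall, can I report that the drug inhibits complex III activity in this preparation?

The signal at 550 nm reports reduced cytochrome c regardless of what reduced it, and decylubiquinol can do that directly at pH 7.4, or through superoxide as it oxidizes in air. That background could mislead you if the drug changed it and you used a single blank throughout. Your matched blanks are better, but they still assume that the background runs equally fast with the enzyme working and blocked. Could the drug break that assumption? A compound that reduced cytochrome c, oxidized the quinol or carried electrons between them would compete with the enzyme for its substrates. The antimycin rate could then rise while the total held steady, giving a falling difference without demonstrating inhibition.

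That would be a real concern for a polyphenol or a quinone. Gabapentin, however, is a saturated amino acid with no group that readily donates or accepts electrons under these conditions. It does not absorb at 550 nm, and dissolving it in buffer adds no solvent effect. Ordinary subtraction is therefore appropriate.

Azide suppresses reoxidation by complex IV, myxothiazol shows that inhibition is detectable, and six preparations give the right replication. Go ahead as planned. If the antimycin-sensitive rate falls reproducibly with dose, you can report that gabapentin inhibits complex III activity in this preparation.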